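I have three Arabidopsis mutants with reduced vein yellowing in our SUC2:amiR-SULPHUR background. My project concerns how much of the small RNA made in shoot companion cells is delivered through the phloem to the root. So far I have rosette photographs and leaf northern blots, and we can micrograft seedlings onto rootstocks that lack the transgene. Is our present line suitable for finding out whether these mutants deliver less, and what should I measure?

The usual approach is to use SUC2 as the source, and its flaw is that phloem delivery contributes to the vein halos. When the question concerns local spread through secondary plasmodesmata, that contribution can hide a defect, and an epidermal ATML1 source is preferable. Your question concerns phloem delivery itself, so SUC2 puts the RNA exactly where you need it. Keep your line.

Graft each mutant and the reporter parent onto the same nontransgenic rootstock genotype. Include fully nontransgenic grafts to establish background. Reject plants whose scions have formed their own roots, because those roots carry the transgene.

Harvest scions and rootstocks separately at the same age, and quantify the amiRNA in each. For every graft, divide the normalised rootstock level by the normalised scion level, then compare replicate ratios with the parent's.

A lower ratio suggests impaired phloem entry or long-distance delivery. Less amiRNA in both parts with an unchanged ratio points instead to reduced production or stability. Graft all three mutants, whatever their leaf blots show.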